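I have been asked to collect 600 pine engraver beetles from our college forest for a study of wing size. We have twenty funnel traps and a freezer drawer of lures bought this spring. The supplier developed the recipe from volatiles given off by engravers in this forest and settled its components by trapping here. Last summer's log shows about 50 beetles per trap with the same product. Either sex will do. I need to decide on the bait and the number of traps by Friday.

Is there any reason to doubt the bait? A stock lure can catch poorly when it copies a population whose pheromone differs from the local one. In that case I would build blends from local emissions and try leaving out the classic component, as with frontalin for New Brunswick spruce beetles. But this recipe came from our own beetles and was refined here, so that mismatch is absent. I will use the lures we have. Dividing 600 by 50 gives twelve traps, and I will hang fifteen for a margin.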